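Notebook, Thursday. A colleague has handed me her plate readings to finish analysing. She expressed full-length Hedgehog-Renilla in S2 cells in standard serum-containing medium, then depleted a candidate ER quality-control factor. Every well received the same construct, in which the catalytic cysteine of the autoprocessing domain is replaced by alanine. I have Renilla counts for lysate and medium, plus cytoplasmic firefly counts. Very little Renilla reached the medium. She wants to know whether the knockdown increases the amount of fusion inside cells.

The catalytic cysteine is missing, so this protein cannot cleave itself. That settles how I should read the low counts in the medium.

With wild-type full-length Hedgehog, I would be wary of these culture conditions. S2 cells depend on outside sterol, and serum alone can leave an overexpressed precursor without enough cholesterol to mature. I would then supplement ahead of induction and throughout it, and check cleavage before interpreting release.

Her mutant stays a precursor however much cholesterol is available. I expect it to remain largely in the ER, and that cellular pool is exactly what she wants measured. There is no reason to repeat the plate with a supplement, and no processed fraction to correct for.

So I'll do the normal analysis. I'll subtract blanks, divide lysate Renilla by firefly for each well, and compare knockdown with control across independent transfections. I'll also inspect raw firefly counts in case the knockdown harmed the cells. A higher normalised signal would support accumulation of the fusion, though it would not alone prove slower degradation.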